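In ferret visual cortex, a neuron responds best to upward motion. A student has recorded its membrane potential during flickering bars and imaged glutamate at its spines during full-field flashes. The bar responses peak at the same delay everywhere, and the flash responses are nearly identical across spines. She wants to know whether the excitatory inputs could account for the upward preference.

**1. Do these observations show that the inputs are interchangeable?**
They only suggest shared kinetics. Flashes do not resolve spatial structure, and the membrane potential blends overlapping fields. Variation in size, orientation or surround could escape both measurements while supplying close to the selectivity of a kinetic gradient.

**2. What should her central experiment be?**
She should map each spine's input with bar noise at several orientations, averaging responses by position in 20 ms bins. From each map she takes timing, width at half maximum, elongation and surround, and relates them to receptive field elevation. A size mechanism predicts larger fields toward the top, where preferred motion exits, with longer motion responses despite matching flash responses.

**3. What would make a gradient convincing?**
Models show that it can work, but not that ferrets use it. She should confirm that single inputs lack direction tuning, then sum their fitted responses to predict unused motion trials at several speeds. Giving all inputs the same width should weaken selectivity if size matters. Inhibition needs a separate test.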